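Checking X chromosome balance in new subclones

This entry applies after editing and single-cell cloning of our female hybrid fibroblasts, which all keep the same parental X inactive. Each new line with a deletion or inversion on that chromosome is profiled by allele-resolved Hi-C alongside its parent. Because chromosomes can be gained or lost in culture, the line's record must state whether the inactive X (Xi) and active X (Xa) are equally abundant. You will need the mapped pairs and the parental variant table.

Calculate Xi/Xa from interchromosomal pairs only, separately for every library.

1. Discard all cis pairs and pairs linking the two Xs. Cis pairs can inflate the Xi and make a balanced line appear to have gained a copy.
2. Do not substitute division by the parental line. Edited clones can show stronger inflation, so some would survive.
3. Remove duplicates and require mapping quality of at least 30 at both ends, to limit counting errors.
4. Assign alleles end by end, because a mate on another chromosome says nothing about parentage.
5. Exclude autosomes with clearly skewed allelic ratios, as they may be aneuploid.
6. Divide the Xi-parent/Xa-parent count ratio on X by that of the remaining autosomes combined. This removes general mapping bias.
7. Record balance if the value lies within the normalized autosomal spread around 1. An added Xi gives about 2, an added Xa 0.5, and Xi loss 0.
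8. Confirm with genomic DNA or ChIP input where possible, since support comes only from limited DNase Hi-C work. Obtain absolute counts by karyotyping.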